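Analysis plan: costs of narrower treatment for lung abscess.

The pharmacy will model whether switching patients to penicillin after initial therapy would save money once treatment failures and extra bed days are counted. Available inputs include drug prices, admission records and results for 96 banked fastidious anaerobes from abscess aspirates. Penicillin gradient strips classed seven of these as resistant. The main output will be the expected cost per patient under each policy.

The resistance input will be verified before any costs are compared. Strips tend to understate penicillin MICs in these anaerobes, so entering 7/96 would probably predict too few failures and flatter the switch. Varying that input across its confidence interval would not address the bias. We will retest the bank by agar dilution at the same breakpoint, above all the 89 apparently susceptible isolates, since any missed resistance lies among them. The model will use the resulting rate. Any savings calculated earlier will be marked as probably overstated.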